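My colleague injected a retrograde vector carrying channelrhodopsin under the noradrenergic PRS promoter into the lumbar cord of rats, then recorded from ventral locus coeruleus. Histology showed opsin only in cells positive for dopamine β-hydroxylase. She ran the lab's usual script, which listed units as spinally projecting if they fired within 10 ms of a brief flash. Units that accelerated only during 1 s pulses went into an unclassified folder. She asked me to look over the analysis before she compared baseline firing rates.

Reopen that folder, which could hold a third to a half of the light-excited units. Weakly expressing cells charge too slowly to follow flashes, and indirect excitation is unlikely because noradrenergic neurons appear to inhibit those around them.

Compare counts during each 1 s pulse with the second before it. Tag every unit with a consistent increase (paired permutation test, p < 0.01) and matching evoked and spontaneous waveforms, however poorly it locks. Then compare baseline rates. Other groups report mixed findings, so check several recovered units by collision testing from the cord.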